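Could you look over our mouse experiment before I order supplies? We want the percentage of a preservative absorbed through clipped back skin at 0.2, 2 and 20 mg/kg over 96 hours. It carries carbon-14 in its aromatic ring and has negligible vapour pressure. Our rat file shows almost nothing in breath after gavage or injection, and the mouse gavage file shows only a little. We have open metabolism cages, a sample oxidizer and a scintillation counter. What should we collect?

Most people would use the open cages and add up excreta and carcass, trusting the earlier breath results. That can underestimate absorption badly. Mice may convert ring label to CO₂ when rats barely do, and low vapour pressure says nothing about metabolism. Your mouse gavage results set no ceiling either. After a low skin dose, something like a quarter of absorbed label can leave in breath.

1. Collect expired air for the full 96 hours in every group, above all at 0.2 mg/kg. Stop doing so only if a full-length pilot with matching species, route and dose shows negligible exhalation.
2. Put each mouse in its own sealed, flow-through glass chamber that separates urine from feces. Shield the application site from grooming.
3. Pull the exhaust through two isopropanol traps for organics, followed by two 1 N sodium hydroxide traps for CO₂. Keep all four on ice.
4. Replace them at 4, 8, 12 and 24 hours, then daily. Count each separately, and shorten the interval if the second of a pair shows breakthrough.
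5. Add urine, cage rinse, feces, gut contents, tissues, remaining carcass, CO₂ and exhaled volatiles, and express the sum as a percentage of applied label. List washed dose-site skin separately as potentially absorbable.
6. Look for 90–110% overall recovery, but also compare what is missing with what was absorbed. A large skin wash can make a poor collection look acceptable.
7. Run a dosed chamber without a mouse to check evaporation. Confirm CO₂ by precipitating barium carbonate, and compare the trapped percentage with your radiochemical impurity level.

Please don't use the quarter as a correction factor. The evidence is narrow and variable, and the reason for a larger dermal loss is unknown. Your own traps will show whether this preservative behaves that way.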